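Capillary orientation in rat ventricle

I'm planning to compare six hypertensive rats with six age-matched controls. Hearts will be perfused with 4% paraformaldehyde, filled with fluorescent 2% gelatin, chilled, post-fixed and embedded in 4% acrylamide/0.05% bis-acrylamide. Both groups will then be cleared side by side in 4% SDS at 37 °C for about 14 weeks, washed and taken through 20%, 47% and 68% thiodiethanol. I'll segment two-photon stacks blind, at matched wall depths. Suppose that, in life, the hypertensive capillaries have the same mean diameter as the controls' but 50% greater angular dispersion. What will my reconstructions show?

My first concern is that I would be measuring a gel cast inside tissue that has spent months in detergent. Hydrogel-embedded tissue swells in SDS and contracts again in thiodiethanol, so it need not finish at its living size. Uniform scaling changes diameters and densities but leaves angles alone, and directional swelling shared by both groups would change their dispersions by roughly the same factor.

What matters, then, is whether the more fibrotic hypertensive wall deforms differently. For capillaries near a common axis, angular spread scales roughly with transverse stretch divided by longitudinal stretch. To erase a 50% excess, that ratio would have to be about a third lower in hypertensive hearts than in controls. With both fixed, embedded and brought into the same medium, I would roughly expect a mismatch of several percent. That could nudge the diameters apart, but would leave most of the orientation difference.

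I also wonder whether the cast will last 14 weeks at 37 °C. Plain gelatin would melt, but post-fixation crosslinks it and the surrounding hydrogel helps retain it, so I expect traceable lumens. Finally, two-photon axial blur and segmentation error will broaden vessels and add some angular noise. At matched depths and similar imaging orientations, that affects both groups and would mostly soften the contrast a little.

I therefore expect the reconstructions to show clearly greater angular dispersion in the hypertensive hearts, near 50% greater or somewhat less, with similar mean diameters in the two groups. I would report the absolute diameters and densities as those of filled, cleared tissue, but the comparison should reflect the difference present in life.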